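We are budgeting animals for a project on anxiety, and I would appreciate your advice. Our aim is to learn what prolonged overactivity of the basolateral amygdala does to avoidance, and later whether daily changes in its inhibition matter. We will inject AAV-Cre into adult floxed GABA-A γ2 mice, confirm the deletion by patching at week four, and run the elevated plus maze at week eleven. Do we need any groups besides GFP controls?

Yes, and the most valuable are groups for counting neurons. Your maze test could be measuring an amygdala lesion. In the paraventricular hypothalamus, this deletion can give convincing disinhibition at week four and cell death by weeks eight to twelve. The evidence is limited to that nucleus and largely qualitative, so you need an amygdala time course.

Write down the behavior expected from a lesion beforehand. Budget brains at weeks four, eight and eleven, with Cre-injected wild types to expose vector toxicity. Stain for cleaved caspase-3 and count NeuN-positive cells regardless of GFP, because healthy patched cells say nothing about missing neighbors. Test a separate group early to learn whether avoidance changes before degeneration. If neurons disappear, do not call the late result an effect of overactivity.

For the daily question, breed in a lox-stop-lox constitutive γ2 copy and give Cre in adulthood. Require near-normal, constant protein across four times of day, inhibitory currents that persist equally by day and night, and intact cell numbers at the end.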